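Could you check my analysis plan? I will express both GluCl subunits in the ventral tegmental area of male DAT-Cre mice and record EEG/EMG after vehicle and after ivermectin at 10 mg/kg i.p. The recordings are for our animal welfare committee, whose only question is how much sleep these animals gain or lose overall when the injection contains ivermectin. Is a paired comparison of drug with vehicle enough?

Yes, it is. That comparison misleads when a sleep change is credited to the silenced neurons, because 10 mg/kg ivermectin increases wakefulness and reduces sleep in such males even without a functional channel. Your committee wants the total effect on the animal, so any direct action of the drug belongs in the answer. Give equal volumes at the same circadian time, with vehicle first. Subtract each mouse's vehicle values from its ivermectin values, and send the committee the mean changes in NREM and REM sleep with their confidence intervals.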